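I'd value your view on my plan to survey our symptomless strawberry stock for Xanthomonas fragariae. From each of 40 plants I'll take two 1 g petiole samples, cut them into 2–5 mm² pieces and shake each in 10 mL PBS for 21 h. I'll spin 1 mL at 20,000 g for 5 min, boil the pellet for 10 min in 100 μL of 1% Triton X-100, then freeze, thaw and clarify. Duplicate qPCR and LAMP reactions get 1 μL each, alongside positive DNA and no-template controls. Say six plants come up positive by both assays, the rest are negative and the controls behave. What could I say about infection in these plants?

X. fragariae can sit in the vascular tissue of symptomless plants, and cutting petioles that small opens plenty of vessels for cells to escape during 21 hours of shaking. The spin collects them, and boiling in Triton readily lyses a Gram-negative bacterium. Both assays use short targets, so crude DNA is adequate.

Would you miss much by not grinding and purifying? Some cells will stay in the tissue, but grinding releases more phenolics and polysaccharides, and purification loses DNA of its own. Each reaction receives a thousandth of the soak, so I'd roughly estimate a detection limit of a few thousand to ten thousand released cells per gram. A modest difference in recovery would matter only for plants close to that limit, and it couldn't create a positive. With two samples per plant and two assays agreeing throughout, I see no reason to change the extraction.

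I'd say that six of the 40 plants, or 15%, have detectable X. fragariae, and I'd treat them as latently infected. If you sampled at random, the 95% interval for detectable infection across the stock is roughly 6–30%. The other 34 are negative in the petioles tested, with the usual meaning of not detected at this sensitivity. Remove or isolate the six, and don't distribute the lot as clean planting material.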